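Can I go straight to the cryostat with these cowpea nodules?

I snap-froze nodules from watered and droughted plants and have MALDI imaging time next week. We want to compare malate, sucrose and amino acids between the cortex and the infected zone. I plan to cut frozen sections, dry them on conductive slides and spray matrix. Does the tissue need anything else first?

Best answer: No, go ahead as planned. Frozen plant sections can fail when the targets are enzymatically released N-glycans, possibly because the proteins carrying them wash off or stay inaccessible. Formalin fixation and paraffin embedding are the default for that work, although support is limited and varies between labs, so it needs a pilot.

Your targets are small metabolites, which need no enzymatic release and would be extracted by the embedding process. Keep the nodules frozen, and check signal and localization on a spare section before your session.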